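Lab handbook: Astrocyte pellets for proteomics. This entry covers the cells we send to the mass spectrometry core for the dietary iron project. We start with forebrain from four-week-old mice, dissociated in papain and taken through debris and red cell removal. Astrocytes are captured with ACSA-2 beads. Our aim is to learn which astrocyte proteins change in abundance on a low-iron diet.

1. Block Fc receptors, then give anti-O4 beads 15 minutes at 2–8°C. Oligodendroglia survive debris removal and can otherwise form a third of your pellet, holding astrocyte purity near 60%.
2. Run the column and **save everything that drips through**, because the astrocytes are unbound.
3. Now label that fraction with ACSA-2 beads and select. Labelling earlier would trap astrocytes alongside the unwanted cells.
4. Stain an aliquot from each diet group. Roughly 85% astrocytes and 6% O4-positive cells is a reasonable expectation, but it is not firmly established.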